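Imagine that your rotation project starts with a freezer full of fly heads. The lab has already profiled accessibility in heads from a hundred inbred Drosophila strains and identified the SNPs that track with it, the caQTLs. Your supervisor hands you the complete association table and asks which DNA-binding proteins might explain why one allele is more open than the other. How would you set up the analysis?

Draw a two-by-two table. Its rows are caQTLs and tested SNPs without an association. Its columns are motif altered and motif unaltered, judged by the score difference between alleles. Everything depends on which SNPs you let in.

Admit the whole head, and you will mostly find factors that work everywhere. That is worth doing once. But a glial factor's few dozen variants disappear among thousands of irrelevant ones, however carefully you match allele frequencies.

So borrow single-cell ATAC data from adult heads, of any strain, and extract each cell type's accessible regions. Now admit only SNPs in glial regions. Does that rule apply to the control row? Yes! Glial regions are rich in glial motifs anyway, and both rows must share that baseline. Make a table for every cell type and motif, apply Fisher's exact test, and adjust for all the tables together.

This has not been widely evaluated, so compare it with your pooled results, and ask whether a glial hit's candidate protein is really expressed in glia.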